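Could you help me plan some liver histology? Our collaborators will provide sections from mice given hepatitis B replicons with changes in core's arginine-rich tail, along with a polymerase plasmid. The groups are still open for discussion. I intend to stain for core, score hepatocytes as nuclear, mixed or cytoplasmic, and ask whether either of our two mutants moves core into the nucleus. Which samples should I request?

Wild-type core can already be substantially nuclear in mouse liver, so nuclear staining alone will not show that a mutation did anything. Request wild-type tissue matched for plasmid dose and collection day, and stain everything with one antibody.

The helper needs attention as well. Work in Huh7 cells indicates that too much polymerase plasmid weakens nuclear accumulation of such mutants. Whether liver behaves that way is an open question, but it is reason to check before dosing for the fullest rescue.

Ask for a pilot with wild type and, if available, a known nuclear mutant, each with and without polymerase. Hold replicon mass constant and balance with empty vector. Try polymerase below one-fifth of the replicon's mass, treating that figure as a first guess borrowed from cell culture. Score coded sections, and blot frozen tissue to make sure core levels match before interpreting any shift.

If either nuclear share falls, ask for less polymerase. If both hold, adopt that dose, and request a group without added polymerase for each of your mutants.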